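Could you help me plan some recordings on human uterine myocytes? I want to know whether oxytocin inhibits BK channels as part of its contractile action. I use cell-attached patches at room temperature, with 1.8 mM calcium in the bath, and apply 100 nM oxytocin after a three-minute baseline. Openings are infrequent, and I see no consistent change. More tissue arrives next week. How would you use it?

I would elevate calcium first, because oxytocin's own calcium signal activates BK channels and may conceal inhibition. Keep your bath, add 1 µM ionomycin, and record until activity levels off. Then introduce oxytocin while continuing ionomycin. Calculate the fractional drop in NPo, the mean count of open channels, relative to that plateau, and compare it with vehicle. You gain measurable activity while sparing calcium-dependent pathways that chelation could silence. This is an extrapolation from renal vessels, so confirm with a calcium indicator that oxytocin produces no additional rise.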